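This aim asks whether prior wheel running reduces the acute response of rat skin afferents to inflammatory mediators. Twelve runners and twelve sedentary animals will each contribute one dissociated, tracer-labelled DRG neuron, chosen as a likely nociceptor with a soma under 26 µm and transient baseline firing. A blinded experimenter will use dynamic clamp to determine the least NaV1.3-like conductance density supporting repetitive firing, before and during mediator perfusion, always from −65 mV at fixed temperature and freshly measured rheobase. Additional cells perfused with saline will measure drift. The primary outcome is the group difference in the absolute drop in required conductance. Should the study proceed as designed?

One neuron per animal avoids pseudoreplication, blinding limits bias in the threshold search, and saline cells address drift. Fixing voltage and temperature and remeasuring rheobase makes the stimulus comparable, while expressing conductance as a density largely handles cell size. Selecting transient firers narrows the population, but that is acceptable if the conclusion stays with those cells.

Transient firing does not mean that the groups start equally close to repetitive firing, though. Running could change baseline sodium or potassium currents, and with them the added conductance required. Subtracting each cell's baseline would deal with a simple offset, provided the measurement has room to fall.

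Does it, in somata under 26 µm? If they need very little added conductance to begin with, even sedentary animals will show a small drop, and running will have almost nothing to blunt.

Reasoning only raises that possibility, and the support for it comes from what has been measured experimentally. Small neurons generally do start near their tipping point, and acute mediators move them little. Cells above 30 µm start higher and fall to a similar endpoint, giving roughly four times the absolute drop in skin afferents. That estimate is thinly supported, but twelve small cells per group would probably miss even complete protection.

I would therefore base the study on labelled neurons above 30 µm that fire transiently at baseline, and analyse any small cells separately. In each, find rheobase with two-second steps from −65 mV, then raise the conductance, rechecking rheobase, until that stimulus evokes more than three spikes. Repeat during perfusion. If mediators alone produce repetitive firing, score zero and keep the cell. Compare absolute drops, adjusting for baseline, because log ratios fail at zero.

Some large cells won't convert before the clamp becomes unstable, so allow for replacements. Confirm the drop and its scatter in a sedentary pilot, set the group sizes from that, and then proceed with the larger neurons.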